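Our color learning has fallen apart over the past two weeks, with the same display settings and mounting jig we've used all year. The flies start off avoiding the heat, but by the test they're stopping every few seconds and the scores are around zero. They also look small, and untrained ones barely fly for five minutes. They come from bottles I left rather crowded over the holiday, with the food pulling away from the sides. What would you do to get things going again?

I'd restart the cultures. Crowded larvae on drying food become small adults with little stamina, and since even untrained flies quit early, your test probably can't reveal what they've learned. Feeding won't fully rescue this batch.

1. Set up fresh, yeasted bottles today with about 20 females and 10 males each. Small parents are fine. Transfer them every day or two, aiming for roughly 200 larvae per bottle and a staggered supply.
2. Keep them at 25°C and about 60 percent humidity on a 12-hour light, 12-hour dark cycle. Check the old bottles for mites and mold, and use a clean backup stock if you find either.
3. Collect adults from about day ten and hold them at 15 to 20 per fresh vial until three to five days old. Provide sugar and water after tethering.
4. Confirm that a few untrained flies can fly for the whole protocol, then run about 20, balancing which color is punished.

Expect to be running again in a little over two weeks. Meanwhile, borrow healthy wild-type flies, since normal scores from them would clear the rig within a couple of days. If they also stop early, check room temperature, humidity and the glue. If they fail only after heating, check for excess power, and if they fly well without learning, measure the display output, which can change at fixed settings.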